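Dear student,

Protein-producing yeast left some extra days in slow continuous culture can later need more sugar just to stay alive. It also survives less well once growth is nearly stopped, although it seemed to be at steady state beforehand. Nobody knows why.

Similarly, half an hour in buffered saline can leave Pseudomonas bacteria alive but much worse at forming colonies on rich agar containing triclosan, which they normally resist. That too is unexplained. In both cases, an apparently idle interval changes the result of the next step. Now to your proposal.

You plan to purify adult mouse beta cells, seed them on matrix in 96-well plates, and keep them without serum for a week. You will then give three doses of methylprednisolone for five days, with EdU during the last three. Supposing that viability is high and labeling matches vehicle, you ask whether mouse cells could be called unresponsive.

Your first week corresponds to the yeast's extra days and the bacteria's saline, and the steroid is the test that follows. If waiting dulls the response, you would blame the species for something your schedule did.

Purified adult rat beta cells in serum-free culture do respond when dosing begins by day 3, yet can fail by day 6 while almost all remain alive. The mechanism is unknown, and for mice this is only a suspicion, but it would make your negative inconclusive. Split each preparation between day 1 and day 7 starts, with equal exposure and labeling times and age-matched vehicle wells. A response confined to the early start would confirm a timing effect. If you need day 12 measurements, also treat from day 1 throughout, renewing medium and drug every three days.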